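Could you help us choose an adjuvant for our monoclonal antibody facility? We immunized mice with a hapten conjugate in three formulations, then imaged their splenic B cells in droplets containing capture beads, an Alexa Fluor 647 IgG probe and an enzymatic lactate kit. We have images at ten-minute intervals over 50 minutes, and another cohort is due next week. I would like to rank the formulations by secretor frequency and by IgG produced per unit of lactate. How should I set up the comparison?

First establish which cells have a usable IgG measurement. With the lactate kit present, some live B cells destroy Alexa Fluor 647 fluorescence throughout their droplets. Allow for anything from a tenth to more than half, depending on immunization and timing. Your ranking could therefore reflect differences in dye survival, even with perfect standard curves.

1. Split each of next week's preparations between complete mix and beads plus probe without kit. This pairing matters most, so do it for every formulation, including the most activating one.
2. Make cell-free droplets with complete mix and added lactate to test the chemistry alone. Use empty droplets beside occupied ones to assess photobleaching.
3. Add a complete-mix run with about 10 mM N-acetylcysteine, both as a 30-minute pretreatment and inside the droplets. Keep it out of the ranking, because this scavenger may alter the cells and the lactate reaction.
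4. Keep your imaging schedule, but extract whole-droplet intensity, I. The bead-to-droplet ratio can look normal while both signals fall.
5. Calculate loss (%) = 100 × (first I − lowest subsequent I) / first I. Flag values above the median plus three standard deviations of occupied, kit-free droplets.
6. Inspect flagged droplets for tracking and stitching faults, and check that the scavenger restores the baseline flagged fraction.
7. Report that fraction for each formulation, entering those cells' IgG as unmeasurable, never zero.
8. Compare secretor frequency and rates in unflagged cells with their kit-free counterparts to estimate selection bias. If many droplets fade, rank IgG responses from the kit-free runs.

IgG per unit of lactate can be calculated only for unflagged cells. They tend to release less lactate and, on weaker evidence, more IgG, so their ratio may flatter a formulation. Label it as describing that subset, and do not choose your adjuvant on it. The evidence comes from one kit, so let the paired runs show how yours behaves.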